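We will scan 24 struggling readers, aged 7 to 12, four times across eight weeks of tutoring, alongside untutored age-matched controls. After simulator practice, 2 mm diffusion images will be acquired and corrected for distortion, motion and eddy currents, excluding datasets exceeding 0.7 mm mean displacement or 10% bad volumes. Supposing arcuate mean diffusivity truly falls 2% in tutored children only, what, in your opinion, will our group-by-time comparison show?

The useful comparison is between your signal and the scatter within each child. Arcuate mean diffusivity is roughly 0.75 × 10⁻³ mm²/s, so a 2% fall is about 0.015 × 10⁻³. Children differ from one another by more than that, but repeated scanning removes those stable differences. Scan-to-scan variation in a tract average is roughly 1 to 2%, giving about 1.4 to 2.8% for an individual change. With around twenty usable children per group, the standard error of the group difference is roughly 0.45 to 0.9 percentage points, so your effect is about two to four standard errors.

Motion could erode that margin, since younger children will lose more scans. However, losing a fifth of the data raises the standard error by only about 12%, and a mixed model retains children with incomplete series. To cancel the effect, residual motion bias would have to change over time by nearly 2% more in one group than the other. That is unlikely after practice, correction and your exclusions, although I would include displacement as a covariate.

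Maturation is much too slow to compete. At roughly 1% a year or less, it contributes under 0.2% in eight weeks, and the controls share it.

I expect a group-by-time interaction in the predicted direction, with tutored children falling about 2% and controls staying nearly flat. Assuming a similarly sized control group, it will probably be significant, with rough power ranging from 60% at the noisy end to above 90% with good repeatability.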